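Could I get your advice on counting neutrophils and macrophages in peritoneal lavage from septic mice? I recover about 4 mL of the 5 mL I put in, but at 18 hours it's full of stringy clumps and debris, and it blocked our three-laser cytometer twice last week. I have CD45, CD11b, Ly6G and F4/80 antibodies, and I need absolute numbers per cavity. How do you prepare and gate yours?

I'd use EDTA, filter twice and add counting beads. The strings are mostly fibrin and neutrophil DNA.

Lavage with ice-cold PBS containing 2 to 5 mM EDTA, keep it on ice, and pass it through a 70 µm strainer. If it is still stringy, pellet it before straining and treat with DNase I (100 µg/mL, 10 to 15 minutes, room temperature) in EDTA-free buffer with calcium and magnesium. Treat all samples alike, since clumps trap cells.

Fc block up to a million cells, stain for 25 minutes on ice, and include a viability dye. Filter at 35 to 40 µm just before running, dilute well, and rinse between samples.

Gate on stable time, singlets and live CD45+ cells. Neutrophils are CD11b+ Ly6G+, and macrophages are Ly6G-negative, CD11b+ and F4/80+. Expect few F4/80-bright residents, which largely disappear during sepsis. The dim population includes monocytes and eosinophils, the latter with higher side scatter.

For absolute numbers, stain 50 µL of strained, unspun lavage for CD45 and add beads without washing. Cells per mL equals cell events divided by bead events, times beads added, divided by 0.05. Multiply by the 5 mL instilled, since unrecovered fluid contains cells too, then by each population's fraction of CD45+ cells. Without beads, a hemocytometer count works.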